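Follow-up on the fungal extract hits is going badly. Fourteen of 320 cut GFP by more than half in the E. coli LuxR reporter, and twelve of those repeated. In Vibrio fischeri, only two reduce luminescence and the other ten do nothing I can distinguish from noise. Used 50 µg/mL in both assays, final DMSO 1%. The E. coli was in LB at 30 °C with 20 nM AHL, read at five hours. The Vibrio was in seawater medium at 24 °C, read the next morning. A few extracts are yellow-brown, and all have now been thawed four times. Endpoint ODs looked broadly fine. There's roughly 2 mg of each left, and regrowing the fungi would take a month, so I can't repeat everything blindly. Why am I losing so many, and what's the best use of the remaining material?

Most likely, your Vibrio assay is the harsher test. Overnight, a bright strain makes enough AHL to overwhelm competitive inhibitors that worked against 20 nM. Fortunately, a 200 µL well uses only 10 µg, so you have about 200 wells per extract.

Make single-use aliquots, then test the twelve in this order:

1. Check competition and timing. In E. coli, compare 20 nM and 1 µM AHL in triplicate, where lost inhibition suggests competition. Also read washed, diluted Vibrio hourly through induction, ideally using a luxI mutant with AHL near its EC50.
2. Exclude false GFP hits, since coloured extracts absorb light and endpoint ODs hide growth delays. Run constitutive GFP cells with growth curves, and add extract to already fluorescent cells. An immediate drop means optical interference, while a gradual shortfall in the constitutive strain suggests nonspecific inhibition.
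3. Titrate survivors from 100 to about 3 µg/mL in duplicate. Specific activity confined to E. coli suggests differences in uptake, efflux or stability in seawater medium.

Thawing is a weaker suspect, and continued E. coli activity would largely clear it. This plan uses under 0.5 mg each, leaving enough for LC-MS and small-scale fractionation.

Start regrowing the two Vibrio hits now, but check them against a constitutive lux strain, since they could simply inhibit light production.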